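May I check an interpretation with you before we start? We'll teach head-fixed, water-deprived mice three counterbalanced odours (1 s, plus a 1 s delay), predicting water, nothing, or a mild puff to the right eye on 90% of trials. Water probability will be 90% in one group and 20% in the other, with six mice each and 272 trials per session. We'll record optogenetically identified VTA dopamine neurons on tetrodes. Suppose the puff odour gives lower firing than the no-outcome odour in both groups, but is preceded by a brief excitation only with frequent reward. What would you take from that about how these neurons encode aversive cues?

My first question would be whether a mild puff is learned at all, particularly when water is plentiful. If it were too weak to matter, its odour should behave like the no-outcome odour. You instead suppose lower firing in both groups, and counterbalancing makes odour identity an unlikely explanation. The mice have therefore learned something about the puff, with the sign expected for a worse outcome. Anticipatory eye closure would be useful corroboration, but failed learning does not fit this result.

The second question is whether the early excitation signals the aversiveness itself. The puff and its probability are the same in both groups, so a fixed response to threat would not explain why excitation appears only with frequent reward. A more economical account is that odour onset is detected before its identity is fully resolved. Where odours often lead to water, that first signal carries more expected value, and it is then corrected as the puff odour is recognised. Reward-dependent alertness could contribute too, and your design does not fully separate it from generalisation. Either account predicts some early excitation to the no-outcome odour in the 90% group, which you can check in the same recordings.

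I would take the result to mean that these neurons encode the aversive cue as having lower value than a neutral cue in both settings, while a reward-rich context adds a brief initial excitation. The response is thus mainly a relative suppression with rare reward and biphasic with frequent reward. The early peak is not evidence that the puff has become attractive, or that these neurons are generally excited by aversive cues. Analyse the early and later phases separately, since averaging across them could hide the negative value signal in the 90% group.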